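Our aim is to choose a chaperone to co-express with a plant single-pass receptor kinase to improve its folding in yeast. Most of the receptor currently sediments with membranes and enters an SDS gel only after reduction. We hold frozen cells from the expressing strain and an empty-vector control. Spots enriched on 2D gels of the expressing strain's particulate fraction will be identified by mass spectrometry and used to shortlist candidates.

The shortlist depends on the aggregates reaching the gel, so no wash will contain detergent. Cleaning with Triton X-100 can convert membrane-embedded, disulfide-linked aggregates into larger ones that resist focusing buffer. Most of the receptor, and possibly the partners we seek, could then be discarded during clarification.

Cells will be lysed without detergent and precleared at 800 × g for 5 minutes. Membranes will be collected at 16,000 × g for 45 minutes at 4°C. We will also omit salt washes, which may strip large chaperones. Drained membranes will go directly into 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature, followed by the same spin at 20°C.

Support for this approach is narrow, so we will verify extraction before ranking spots. The residue will be boiled in 4% SDS with DTT and blotted beside an equal proportion of extract. Recovery is the extract's receptor signal divided by the combined signal. We will also blot a 2D gel to confirm focusing. Missing spots will not exclude candidates, since very basic partners can be lost on immobilized gradients.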